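How many things stop when you remove one protein? Immunologists deplete Sec22b to block deliveries from the endoplasmic reticulum in dendritic cells. But endosomes carrying the enzyme IRAP can nearly vanish too, possibly through misrouting. Since IRAP itself supports antigen presentation, the intended route may get excess credit. One component can serve several processes.

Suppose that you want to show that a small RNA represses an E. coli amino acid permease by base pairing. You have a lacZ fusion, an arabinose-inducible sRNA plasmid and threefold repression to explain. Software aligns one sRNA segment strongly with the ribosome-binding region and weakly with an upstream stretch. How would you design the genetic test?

Any test will involve disabling a part that may be shared, and the resulting defect won't announce how many things broke. Our Sec22b is the sRNA segment, and our two routes are its possible duplexes. Blame everything on the stronger one, repair it alone, and repression may stay lost. You would dismiss a true target.

Because identical sRNA bases can pair at two sites, you must account for every match. Mask the top hit, search the leader and early coding region again, and keep short matches with wobble pairs. Change two sRNA bases, then compensate each site singly and both together, sparing the Shine-Dalgarno core and start codon. Compare wild-type and mutant sRNA with empty vector on every fusion. Don't discard a site because wild-type repression survives its mutation. If only the combined fusion switches to the mutant sRNA, both sites contribute.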